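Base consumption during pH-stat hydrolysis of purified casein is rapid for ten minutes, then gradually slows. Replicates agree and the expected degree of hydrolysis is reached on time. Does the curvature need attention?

No, that is the normal shape of a casein hydrolysis curve. With replicates agreeing and the expected degree of hydrolysis arriving on time, there is nothing to fix.

Casein has an open structure, so the protease cuts its preferred bonds quickly. The rate then falls as those bonds run out and the accumulating peptides compete for the enzyme. Some loss of enzyme activity can contribute too.

Carry on with the same conditions. If you want to compare initial rates, use only the first minute or two, where the trace is nearly straight. For matching hydrolysates, stop at the same base consumption per gram of protein and inactivate promptly. Keep one of these curves as a reference, since a shallower start is a useful early sign of a weakening enzyme stock.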